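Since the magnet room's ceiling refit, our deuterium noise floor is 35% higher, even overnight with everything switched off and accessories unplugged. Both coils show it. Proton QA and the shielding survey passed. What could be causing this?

The likeliest cause is something new in the ceiling that stays powered, especially the lighting, whose drivers can run with the wall switches off. So can emergency lights, smoke detectors and occupancy sensors. Their electronics can be noisy at the deuterium frequency yet quiet at the proton frequency, and a shielding survey won't catch a source inside the cage.

Ask facilities to find the lighting breaker, which may be in the technical room. With a phantom loaded, the door closed and the transmitter off, record noise with the lights on, off at the switch and off at the breaker, then repeat. Breaker off is your reference, since comparing only on and off misses noise present in both. If it restores the floor, scan and calibrate that way, provided you can monitor the participant and the oxygen monitor, ventilation, intercom and emergency lighting still work.

Otherwise, keep recording while facilities isolates each remaining new circuit and temporarily disconnects any backup batteries. Cutting the mains alone just puts emergency fittings on battery power. When the floor drops, reconnect that device to confirm, then replace it with an MR-rated version or move its driver outside the cage and filter the feed.

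Next most likely is a new cable bypassing the penetration panel, or a fixing that grounds the shield to the building. Ask whether the survey covered your deuterium frequency, and have the shielding vendor filter or isolate anything they find.

If neither shows up, replace the coil with a 50 ohm load at the preamplifier input. Noise that remains above its expected level points to the shared receive chain and needs a service call.

Until it's fixed, recovering your SNR takes about 1.8 times the averages, or voxels about 11% larger on each side.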